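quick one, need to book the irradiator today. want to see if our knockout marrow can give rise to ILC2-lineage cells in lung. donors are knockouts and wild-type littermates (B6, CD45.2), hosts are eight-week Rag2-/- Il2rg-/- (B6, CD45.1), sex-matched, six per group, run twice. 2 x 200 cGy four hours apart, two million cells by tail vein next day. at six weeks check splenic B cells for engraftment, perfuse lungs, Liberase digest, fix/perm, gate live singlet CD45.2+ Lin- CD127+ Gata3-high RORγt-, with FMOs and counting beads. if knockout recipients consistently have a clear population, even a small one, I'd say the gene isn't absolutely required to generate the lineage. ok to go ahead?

For the irradiator booking, the main question is whether this dose suits these hosts. Scid mice are unusually radiosensitive because their DNA repair is defective, but Rag2 and Il2rg deficiencies do not cause that general defect. A total of 400 cGy should be sublethal on a B6 background. Full ablation is unnecessary because the lymphoid niches are largely empty, and CD45.2 distinguishes donor cells from surviving host cells.

Six weeks may be too early for complete lung reconstitution, and splenic B cells could misrepresent engraftment if the gene affects their development. Both issues would complicate an absent population, but neither undermines a clearly present one. Similarly, Liberase can reduce some surface staining, but the wild-type recipients provide a processing control, and identification by Gata3 avoids reliance on variable markers such as ST2.

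False positives matter more for this claim. Donor marrow will produce T cells, and Th2 cells can express both CD127 and Gata3. A standard ILC lineage cocktail containing CD3 and T-cell receptor antibodies excludes them, while the Gata3-high, RORγt-negative gate separates ILC2s from most other innate lymphocytes. Perfusion reduces blood contamination, and a consistent, distinct population is unlikely to consist of stray events.

Whole marrow also contains committed ILC2 progenitors that could expand in an empty host. However, those cells themselves developed in a knockout animal, so with a constitutive null allele they still show that the lineage can arise without the gene. Expansion without competition could hide a substantial quantitative defect, and the markers do not establish normal function, but the proposed conclusion claims neither normal efficiency nor function.

Go ahead as planned and book the irradiator. A consistent, clear donor-derived population would support, with fairly high confidence, the reading that the gene is not absolutely required to generate the lineage. The risk of that narrow conclusion being misleading is low.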